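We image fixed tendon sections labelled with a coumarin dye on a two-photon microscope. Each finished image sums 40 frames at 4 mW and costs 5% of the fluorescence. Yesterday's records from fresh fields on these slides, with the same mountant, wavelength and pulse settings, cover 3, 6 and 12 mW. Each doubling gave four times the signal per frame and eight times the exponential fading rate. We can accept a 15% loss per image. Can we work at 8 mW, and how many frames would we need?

Yes, ten frames at 8 mW will do. The answer follows from how signal and fading accumulate.

Excitation requires two photons to arrive together, so signal per frame, S, ideally rises with power squared. More generally, write S = aP^s. Each frame also destroys a small share of the remaining dye, at a rate k = cP^b. The exponent b depends on the routes by which that dye is destroyed in its surroundings.

While losses are small, N frames collect about NS photons. If power rises by a factor r, holding that total constant requires multiplying N by r^(−s). The bleaching dose, kN, is therefore multiplied by r^b × r^(−s), or r^(b−s).

The familiar calculation sets s = 2 and b = 3. It misleads when those values are borrowed for an unmeasured dye. Fixed DAPI in antifade near 590 nm, for example, appears to have b no higher than 2, so a cubic rule overstates its fading.

Here nothing is borrowed. Your records come from the same slides and settings, and they bracket both working powers. They give s = log 4/log 2 = 2 and b = log 8/log 2 = 3, with no flattening of the signal. The familiar calculation applies as it stands.

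1. The power ratio is 8/4 = 2.
2. Signal per frame rises fourfold, so 40 frames become 10.
3. Fading per frame rises eightfold, so the dose changes by 8/4 = 2.
4. Exponential decay leaves a fraction exp(−kN), which is currently 0.95. Doubling the dose leaves 0.95², or about 0.90.

You will lose about 10% per image, within your 15% allowance, and scan for a quarter of the time. Go ahead at 8 mW, and give the first finished images the usual inspection for structural damage.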